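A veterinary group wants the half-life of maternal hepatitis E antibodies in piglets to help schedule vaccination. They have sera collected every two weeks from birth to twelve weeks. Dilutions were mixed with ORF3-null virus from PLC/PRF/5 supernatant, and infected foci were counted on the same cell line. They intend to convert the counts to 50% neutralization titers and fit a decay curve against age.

A half-life inherits any fault in the titers, so begin with what produces a focus. Let s be the fraction of infectious particles covered by membrane, and let n(d) be the fraction of exposed particles neutralized at reciprocal dilution d. In a simple model, the count relative to a serum-free control is

R(d) = s + (1 − s)[1 − n(d)].

R cannot fall below s. When most particles are covered, no serum reaches 50% neutralization, and there is no decay to fit. Deleting ORF3 seems to set s to zero, but PLC/PRF/5 cells release this mutant in nearly normal amounts with its envelope intact. Pelleting leaves the membrane on, so s must be lowered with detergent and the sera retested.

1. Combine one volume of 10% (w/v) aqueous sodium deoxycholate with nine of clarified supernatant. Incubate for 2 hours at 37°C beside a mock-treated aliquot.
2. Retain the virus on a 50 kDa polyethersulfone ultrafilter at about 3,300 × g for 10 minutes.
3. Because cell damage also lowers R, test processed virus-free medium and exchange buffer if it is toxic.
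4. Because R counts infections, retitrate in focus-forming units. Pilot 100 units with fourfold serum dilutions for 1 hour at 37°C.
5. Run known positive and negative sera against both preparations first. Strong positive serum should drive R toward zero after treatment.
6. Since evidence beyond one strain is lacking, verify that the RNA peak becomes denser on 10–60% iodixanol gradients spun at 255,000 × g for 4 hours at 4°C.

With s near zero, R = 0.5 where n = 0.5, and that reciprocal dilution is the titer T. Over each piglet's declining phase, fit log₂ T = a − bt, where t is age. The half-life is 1/b. It describes waning anti-capsid activity and does not establish when protection ends.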